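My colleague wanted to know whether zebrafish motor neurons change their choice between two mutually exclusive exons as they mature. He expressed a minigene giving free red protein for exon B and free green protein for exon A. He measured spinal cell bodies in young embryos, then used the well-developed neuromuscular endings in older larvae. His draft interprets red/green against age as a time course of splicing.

The draft cannot separate age from location. In fly motor neurons, soluble reporters can favor the prevailing exon more at endings than at cell bodies. That evidence involves one gene, so fish need their own check. He should image both locations at each age, adding a minigene with the fluorophores traded. A location effect tied to the exon moves B/A in one direction for both minigenes, while one tied to color flips. He should then plot a separate time course for each location, using sqrt(first minigene's red/green × second minigene's green/red) as the B:A reporter ratio.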